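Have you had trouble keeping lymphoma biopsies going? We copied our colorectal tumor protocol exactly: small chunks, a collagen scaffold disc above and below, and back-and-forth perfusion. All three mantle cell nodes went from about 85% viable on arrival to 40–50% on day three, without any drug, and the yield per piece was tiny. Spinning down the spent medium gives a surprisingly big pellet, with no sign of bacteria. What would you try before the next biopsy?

My best bet is that you're washing the lymphoma out of the tissue. Colorectal cells hold on to each other, but lymphocytes are loose, and reversing flow can flush them through an open scaffold, leaving dead cells behind. Mantle cell lymphoma also dies readily without its niche, so both may contribute.

I'd work through this order, practicing on fresh tonsil:

1. Identify the pellet. Count it and stain for viability, CD19, CD5 and light chains, or try CD20 and cyclin D1 on a cell block if you saved any. Plenty of live B cells confirms washout. Mostly dead ones are ambiguous, so also sample at 4 and 24 hours next time.

2. Retain the cells. Replace the collagen discs with agarose, which keeps more lymphocytes in place and alive. Embed four 3 mm cubes in 300 µL of 0.5% agarose at 40°C, and let it set before loading. Keep perfusing, using 10 mL of medium and moving 3 mL back and forth at 1 mL/min. If cells still escape, try a lower flow.

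3. Add survival signals. If the cells stay but die, try multimeric CD40L at the supplier's suggested dose, with BAFF at 50 ng/mL and IL-4 at 10 ng/mL. Keep an unsupplemented arm, because CD40 stimulation changes drug responses, notably to venetoclax. Test this on banked lymphoma cells if possible, since tonsil won't predict their needs.

4. Check size and handling. Dead centers on H&E suggest poor oxygenation, whereas empty spaces in intact stroma suggest washout. Cut pieces with a fresh blade, without squeezing them, and go down to 1 to 2 mm if the centers die.

How much agarose will help mantle cell nodes is uncertain, so split the next biopsy between your current setup, perfused pieces in agarose with and without supplements, and static pieces on a 0.4 µm insert at the air-liquid interface. Compare absolute live tumor counts in tissue and medium on days one and three, against matched fresh pieces.

Freeze the cells released during cutting, too. They give you a fallback in coculture with CD40L-expressing stroma.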